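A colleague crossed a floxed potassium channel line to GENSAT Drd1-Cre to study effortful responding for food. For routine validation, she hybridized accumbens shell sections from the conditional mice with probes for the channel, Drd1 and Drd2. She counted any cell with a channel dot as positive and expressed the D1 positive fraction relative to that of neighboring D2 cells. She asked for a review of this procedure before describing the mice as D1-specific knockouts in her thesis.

Repeat the staining with Cre-negative littermates and germline nulls in the same batch, and compare D2 cells across genotypes. The neighbors are an unsafe reference because this driver can deplete the transcript in most shell D2 neurons. A ratio within one animal cannot reveal how much its denominator has fallen.

The one-dot rule also needs attention, as it can make roughly one null cell in five look positive. Check whether the probe overlaps retained exons, and look for a shortened transcript by RT-PCR across the deletion. Choose dot and brightness cutoffs from the Cre-negative and null slides, then recount blind.

For each population, convert positive fractions to retention using (conditional − null) / (Cre-negative − null). The label "D1-specific" is justified if D1 cells retain almost nothing and D2 cells retain almost everything. That could be the outcome, since D2 loss has not been established for alleles in general. If both have dropped, however, the thesis should report loss in both and avoid crediting any change in responding to D1 neurons alone.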